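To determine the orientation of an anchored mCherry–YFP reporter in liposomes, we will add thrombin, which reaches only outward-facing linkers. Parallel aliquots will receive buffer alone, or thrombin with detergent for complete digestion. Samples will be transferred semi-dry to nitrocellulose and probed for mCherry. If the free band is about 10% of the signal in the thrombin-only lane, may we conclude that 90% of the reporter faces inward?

This reads the sizes of two populations from two different molecular species. Should either be harder to detect, the population it represents will seem smaller than it is.

Outward-facing reporter is represented here by free mCherry, and inward-facing reporter by intact fusion. A weak response from the fragment could make random insertion look strongly directional.

The conclusion would be premature, because anti-mCherry blots can severely under-detect free mCherry, giving cleavage five to nine times lower than blots for the other half. The evidence is sparse and poor transfer is only a candidate cause, so measure the bias yourselves.

1. Load equal amounts of all three aliquots on one membrane.
2. Divide the free band in the detergent lane by the intact band in the buffer lane to get k.
3. From the thrombin-only lane's product (P) and uncleaved (U) signals, calculate the outward fraction as P/(P + kU). With k at 0.1, your 10% would become 53%.
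4. Repeat the blot with anti-GFP, calculating its fraction separately.
5. Before assigning an orientation, pellet the liposomes and measure by fluorescence what share of the mCherry thrombin has released.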